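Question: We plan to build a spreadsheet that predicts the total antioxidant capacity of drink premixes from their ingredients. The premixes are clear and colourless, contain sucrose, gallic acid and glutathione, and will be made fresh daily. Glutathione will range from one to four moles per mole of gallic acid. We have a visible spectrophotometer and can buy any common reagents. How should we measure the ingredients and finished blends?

Best answer: Sample colour is the usual concern with drinks, but yours have none.

The harder requirement is that you want to predict a whole by adding its parts. That needs an assay in which each substance responds the same way whatever accompanies it. If one reacts with another's products during colour development, it has no fixed value to enter in a spreadsheet.

Your thiol and phenol fail that requirement in FRAP, which many people would choose by habit. The blends would exceed their predictions, and you might advertise synergy or cut an ingredient unnecessarily. A thiol that scarcely registers alone can roughly double a phenol's reading at a 2:1 ratio, and cysteine with caffeic acid can approach fivefold. Redox cycling is one possible explanation, but crediting each thiol with an electron or two tends to underpredict the excess. Regard it as assay bias.

Choose CUPRAC, which is additive within about 5% for simple mixtures of this kind. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample, and read at 450 nm after 30 minutes. Before filling in the spreadsheet, compare blends with summed ingredients at 1:1, 2:1 and 4:1, keeping each final concentration the same alone and mixed.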